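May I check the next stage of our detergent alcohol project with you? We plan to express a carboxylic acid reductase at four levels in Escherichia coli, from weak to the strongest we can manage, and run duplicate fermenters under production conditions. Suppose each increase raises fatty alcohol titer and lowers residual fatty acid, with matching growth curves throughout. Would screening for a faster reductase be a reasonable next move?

Yes. Selecting for speed misleads when lower activity gives better fermenter production, as it does with a slow reductase variant in pentanediol-producing Corynebacterium glutamicum. Your expression series would already have tested that possibility. More enzyme would be giving more product at no cost to growth, which points to reductase activity as the limit.

Rank variants by kcat/Km on your fatty acid, ferment the best beside your current enzyme, and confirm that titer improves while growth holds. On those results, go ahead with the search for a faster reductase.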